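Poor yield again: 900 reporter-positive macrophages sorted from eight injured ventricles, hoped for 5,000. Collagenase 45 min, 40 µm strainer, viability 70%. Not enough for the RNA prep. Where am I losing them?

My best bet is that you are losing them before the sorter, in incompletely digested tissue. Injured tissue traps macrophages, and 70% viability alone cannot explain a fivefold shortfall. Assuming these are adult zebrafish ventricles, I would check the following in order.

1. Cells may be staying in fragments on the strainer. Look at the mesh under a fluorescence microscope. If you see bright clumps, mince more finely and triturate gently every 10 minutes. Collect released cells into cold buffer with 10% serum every 15 minutes, giving the remainder fresh enzyme, which should also help viability.

2. They may be sticking to plastic or leaving with the supernatant. Use BSA-coated, low-binding tubes and tips, rinse the strainer well, and limit washes to one or two spins at 300 to 400 g for 5 minutes at 4°C. Add DNase I to the digest, then resuspend in cold, calcium-free buffer with 2% serum and 1 to 2 mM EDTA.

3. Your gates may exclude them. Debris-laden macrophages are large, granular and sometimes reporter-dim. Backgate all reporter-positive events onto scatter and singlet plots, using injured non-transgenic tissue to define autofluorescence.

4. The sort may be killing or discarding them. Use a 100 µm nozzle at low pressure and check the abort rate.

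To locate the loss quickly, run a pilot with two or three hearts, counting fluorescent cells in equal fractions after digestion, after straining and just before sorting. Also check sections from the same time point, because 5,000 means recovering over 600 cells per ventricle, which may be optimistic away from the macrophage peak.

If you kept the 900 cells in lysis buffer or frozen, they may still be usable. That is enough for a low-input method such as SMART-Seq, or for qPCR with preamplification. Next time, sort directly into lysis buffer and freeze at −80°C, so you can pool sorts if needed.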